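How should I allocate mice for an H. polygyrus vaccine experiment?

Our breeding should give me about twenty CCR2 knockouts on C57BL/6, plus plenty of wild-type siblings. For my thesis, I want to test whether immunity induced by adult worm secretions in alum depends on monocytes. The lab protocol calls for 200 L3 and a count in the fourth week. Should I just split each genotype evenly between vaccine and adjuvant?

An even split would cost you half your knockouts before counting day. On adjuvant alone, they succumb to that challenge or have to be euthanised at days 7–9, with bleeding in the gut. The vaccinated ones come through and expel their luminal worms, but three groups can't give you a genotype-by-vaccine interaction.

Use a few knockouts to check survival in your colony, some vaccinated and some not, caged with wild-type siblings. Agree humane endpoints with your vet and follow them until day 14, especially over days 6–10. If the siblings get sick too, sort out the dose or colony first.

If just the unvaccinated knockouts suffer, vaccinate the remaining knockouts and compare them with vaccinated siblings. Add adjuvant-only siblings as the infection control, and count worms in the wall as well as the lumen. Should your committee insist on a late knockout baseline, test whether fewer larvae in all groups avoids deaths. Don't treat clodronate as a safe substitute, because vaccinated mice can die on it too.

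Put a survival panel beside the burden graph in your thesis.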